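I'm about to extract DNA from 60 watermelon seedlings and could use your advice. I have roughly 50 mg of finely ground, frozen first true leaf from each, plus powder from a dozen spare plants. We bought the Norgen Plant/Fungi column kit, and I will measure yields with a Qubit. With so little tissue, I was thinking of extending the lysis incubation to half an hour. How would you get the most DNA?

A quick run with heated lysis would probably understate what these leaves can yield. With this CTAB kit, skipping the 65°C step should give about half as much DNA again, often with better A260/A230. Heat may release contaminants that hinder column binding.

Vortex each powder for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. Incubate for ten minutes at about 25°C, inverting twice, then continue normally. Evidence is limited, and longer incubations are untested, so first compare both temperatures on equal halves of your spare powders.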